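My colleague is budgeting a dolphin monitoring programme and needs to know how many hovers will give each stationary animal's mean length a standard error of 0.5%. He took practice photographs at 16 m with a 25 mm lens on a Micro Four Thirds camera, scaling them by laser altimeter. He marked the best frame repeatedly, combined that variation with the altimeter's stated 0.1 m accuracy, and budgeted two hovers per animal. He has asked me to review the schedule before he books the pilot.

Most people would start as he did, with close photographs and the manufacturer's figure. However, marking one frame repeatedly reveals nothing about height error, because every repeat uses the same reading. Aircraft tilt and bad returns from water can push the effective error to around 0.35 m, and its percentage carries straight into length.

The number of independent hovers needed is (CV/0.5)², where CV is the percentage standard deviation for one hover. At 16 m, height alone would contribute 100 × 0.35/16, or about 2.2%, calling for roughly twenty hovers. At 45 m, total spread should be around 1% despite the coarser pixels, calling for four or five. Average accuracy should hardly change.

I recommend planning for 45 m, if permitted. The expected gain comes from a narrow evidence base, so he should first photograph a dolphin-length float in separate hovers at several heights. After calibrating the lens, correcting any laser tilt and smoothing false readings, he can put the observed spread into the formula. He should also check mean error, since extra hovers cannot remove bias.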